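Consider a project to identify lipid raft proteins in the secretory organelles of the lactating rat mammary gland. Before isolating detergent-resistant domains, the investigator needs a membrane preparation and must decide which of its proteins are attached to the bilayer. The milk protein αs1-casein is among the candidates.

Casein-filled rat mammary organelles keep a little luminal β-casein after carbonate treatment, even when saponin is included. Because this remainder can float, buoyancy alone does not demonstrate attachment.

Cleaner membranes, still carrying some αs1-casein, are obtained with 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. After 30 minutes at 4°C with protease inhibitors, the membranes are sedimented, washed and floated. Begin raft isolation once blots show floating calnexin and release of both β-casein and protein disulfide isomerase.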